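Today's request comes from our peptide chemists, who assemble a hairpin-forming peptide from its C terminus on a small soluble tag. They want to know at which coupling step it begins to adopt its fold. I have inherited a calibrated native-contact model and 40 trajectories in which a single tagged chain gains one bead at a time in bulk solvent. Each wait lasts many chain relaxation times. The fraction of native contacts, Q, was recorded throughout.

Could the stepwise additions be creating contacts artificially? That is a concern in a narrow passage such as the ribosome tunnel, where growth can apparently outrun outward diffusion and pack residues together. This peptide grows in bulk solvent, so it has no passage to back up in. The waits only need to cover conformational relaxation, which they already do.

I will use the existing trajectories, calculate mean Q and its standard error at each length, and give the chemists the coupling step at which the model's hairpin contacts begin to rise.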